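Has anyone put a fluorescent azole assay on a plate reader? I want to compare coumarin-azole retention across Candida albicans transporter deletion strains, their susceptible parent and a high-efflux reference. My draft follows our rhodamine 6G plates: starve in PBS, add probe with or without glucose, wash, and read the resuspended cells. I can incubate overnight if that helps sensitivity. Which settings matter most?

The liquid you load in matters more than any reader setting. Idle pumps are enough to get rhodamine into starved cells, but your azole may give no visible labeling in either buffer. You could wrongly conclude that none of the deletions has an effect.

Start each strain at 1:50 in YPAD and give it two shaking hours at 30 °C. Spike in probe to 1 µM, incubate another two hours, and only then wash into PBS. Subtract the reading of matched unstained cells and account for cell density. The parent must clearly exceed both its blank and the high-efflux reference on each plate.

Skip the overnight incubation. A tagged azole still acts on cells, and late gains in signal probably reflect permeabilization. Sample a pilot every half hour, preferably including the weaker enantiomer, and finish before the active form climbs away from it.

This guidance comes from a small amount of imaging evidence, so inspect some wells under a microscope. The parent should typically show endoplasmic reticulum staining. Your rhodamine plates remain useful for confirming efflux independently.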